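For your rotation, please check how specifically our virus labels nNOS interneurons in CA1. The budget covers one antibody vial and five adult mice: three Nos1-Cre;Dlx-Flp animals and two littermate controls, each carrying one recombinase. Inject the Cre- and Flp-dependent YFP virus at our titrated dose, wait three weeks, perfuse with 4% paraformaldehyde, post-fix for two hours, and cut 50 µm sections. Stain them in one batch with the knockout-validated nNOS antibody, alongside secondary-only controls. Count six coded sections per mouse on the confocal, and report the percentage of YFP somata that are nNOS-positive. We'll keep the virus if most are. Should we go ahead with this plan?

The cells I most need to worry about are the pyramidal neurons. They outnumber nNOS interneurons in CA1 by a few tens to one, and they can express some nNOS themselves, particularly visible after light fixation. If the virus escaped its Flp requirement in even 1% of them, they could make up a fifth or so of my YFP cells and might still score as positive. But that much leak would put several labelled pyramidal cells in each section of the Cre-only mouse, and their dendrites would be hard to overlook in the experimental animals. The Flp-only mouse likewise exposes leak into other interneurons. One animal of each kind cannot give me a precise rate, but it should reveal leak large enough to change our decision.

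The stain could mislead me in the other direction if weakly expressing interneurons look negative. If only 40% of YFP cells stained, could I tell a leaky virus from hidden antigen? With every brain fixed the same way I could not, and all five mice would be gone.

It took experimental evidence, still sparse, to suggest that standard 4% paraformaldehyde is itself a risk, since nothing in the protocol predicts it. It can roughly halve the number of interneurons scored as nNOS-positive compared with brief 1% fixation. Masking is the probable cause, and cutting the post-fix time is not a dependable remedy.

I would therefore replace the perfusion with brief immersion in cold 1% paraformaldehyde, starting at about two hours, although that duration is not established. After bilateral injections, one hemisphere per mouse can go into 4% for staining in the same batch, which will expose any loss. Because light fixation also brings up pyramidal staining, I will use thin confocal planes to confirm that signal lies inside each YFP soma. The 1% counts will decide whether we keep the virus.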